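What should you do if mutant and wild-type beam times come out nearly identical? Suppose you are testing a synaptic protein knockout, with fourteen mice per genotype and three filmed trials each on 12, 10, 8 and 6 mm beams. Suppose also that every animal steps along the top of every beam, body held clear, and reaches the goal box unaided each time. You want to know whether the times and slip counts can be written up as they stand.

They can. Similar times are misleading when impaired mice crawl across at about the speed that healthy mice walk, as happens in at least one mildly affected line. Results on this differ from lab to lab, so it is worth checking any new line's footage. In your case, that question is already answered. All the mice walk all the trials, even at 6 mm, and none fails. You are comparing walking with walking, so follow the standard analysis.

1. Keep the videos coded, so that the person scoring them does not know the genotypes.
2. Time each trial over the same marked stretch, such as the middle 70 cm of an 86 cm beam. This leaves out hesitation at the start and at the goal box.
3. Count hindlimb slips over that stretch, using one definition of a slip throughout.
4. Average each mouse's three trials at each diameter. Your sample size is fourteen per genotype, since repeated trials on one animal are not independent.
5. Compare genotypes with an analysis that allows for repeated measurements, such as a mixed model with genotype, diameter and their interaction as fixed effects and mouse as a random effect. For slips, use each mouse's total per beam in a model suited to counts.
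6. Plot the individual animals and give the genotype differences with confidence intervals. These show how large an effect remains compatible with the data.
7. State in the methods that all trials were walked without a failure, so readers know that the times are directly comparable.

If the knockouts slip more, report that difference even though their times match. If neither measure separates the groups, report that this test detected no beam deficit at the age and diameters used. In either case, keep time and slips as your outcomes.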